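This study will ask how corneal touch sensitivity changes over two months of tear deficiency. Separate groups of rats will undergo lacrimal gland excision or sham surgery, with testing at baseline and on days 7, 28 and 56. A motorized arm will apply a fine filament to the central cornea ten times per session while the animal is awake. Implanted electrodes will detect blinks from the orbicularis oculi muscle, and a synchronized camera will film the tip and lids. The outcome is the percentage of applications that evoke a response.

**Rationale.** Muscle bursts will be divided by whether they start before or after the tip leaves the eye. Around day 7, tear-deficient rats may respond weakly to pressure but blink readily on withdrawal. Accepting any burst near a stimulus could therefore report a loss of response as a gain.

**Timing.** The arm will hold for one second. Contact and separation will be read from video, because motor commands may not match actual contact. The release window will provisionally last 500 ms. Both durations are unvalidated and will be finalized on blinded pilot recordings, keeping chance blinks in the release window rare.

**Classification.** A burst with lid closure beginning during contact will be a pressure response, including one that displaces the tip. A fresh closure beginning in the release window will be a release response. Each valid application will enter one category: pressure only (P), release only (R), both (B), or neither.

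**Outcomes.** With N valid applications per eye, the primary outcome will be 100 × (P + B) / N. Secondary outcomes will be the release-only score, 100 × R / N, and the combined score, 100 × (P + B + R) / N. All three will be compared between groups at every visit, with the rat as the unit of analysis.

**Controls.** The force should evoke responses on roughly half of sham presses. Unstimulated stretches of matching length will estimate background blinking, which dryness raises. Higher background blinking will not count as confirmation of mechanical hypersensitivity.

**Interpretation.** A lower primary score alongside a higher combined score will be described as reduced pressure responses with increased release blinking, and compared with epithelial nerve density where tissue is available. Release responses will be attributed to neither pain nor artifact. Because support for this pattern is narrow, the pilot will also check how often they occur with this apparatus.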